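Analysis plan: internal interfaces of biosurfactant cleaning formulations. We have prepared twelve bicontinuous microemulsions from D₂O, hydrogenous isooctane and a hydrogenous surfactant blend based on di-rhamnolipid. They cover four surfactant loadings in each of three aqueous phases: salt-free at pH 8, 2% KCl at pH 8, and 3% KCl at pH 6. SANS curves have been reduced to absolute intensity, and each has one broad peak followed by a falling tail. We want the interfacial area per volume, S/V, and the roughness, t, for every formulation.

We will establish whether each curve supports these quantities before reporting them. The usual Porod fit, I = Kq⁻⁴exp(−q²t²), assumes one blurred contrast step. Bulky hydrated sugar headgroups probably add a film-like signal, which lowers t and raises S/V even in a convincing fit. Salt-free, deprotonated di-rhamnolipid may have no valid Porod region at all.

1. Fit each peak separately with the Teubner–Strey model for period d and correlation length ξ. These are the most dependable outputs, although multiple scattering can lower ξ.

2. Constrain the incoherent background independently, since a floating value can absorb excess signal. Subtract it and fit provisional K and t.

3. Apply the deciding test by plotting q⁴exp(q²t²)I against q and looking for a plateau beyond the peak. A shoulder or rise that survives plausible changes in background and t means the model fails. We will not trim the window to conceal it.

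4. Calculate Q = ∫q²I dq identically for all samples, then S/V = πφ(1−φ)K/Q, where φ is oil volume divided by oil-plus-water volume.

5. Calculate a = (d/2)(S/V)/[φ(1−φ)]. Geometry predicts about 6–7, and values around 8 or higher suggest inflation. Agreement with K/(2πΔρ²) offers no protection, because it shares K.

6. Plot log d against log S/V for each loading series, expecting a slope of −1 and excluding pronounced shoulders from the fit. Salted and pH 6 samples aid diagnosis, but their areas cannot replace the salt-free ones.

7. With a plateau, report S/V and t as apparent, without reading small t as sharpness. Without one, withhold t and omit S/V or flag it as a probable overestimate. Always give d and ξ, optionally with the model-dependent estimate S/V ≈ 14φ(1−φ)/d.

The headgroup explanation is untested, and the bias has not been established against independently measured areas. Assigning any shoulder to a structure will require contrast variation.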